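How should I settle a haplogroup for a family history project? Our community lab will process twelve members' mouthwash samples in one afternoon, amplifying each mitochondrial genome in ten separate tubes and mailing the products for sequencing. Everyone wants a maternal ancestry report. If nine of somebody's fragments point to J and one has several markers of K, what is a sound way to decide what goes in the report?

Best answer: Nine against one sounds decisive, but those aren't nine independent votes on identity. Items that travel together can be mislabelled together, and they will still agree beautifully. Checking just the item that stands out tells you nothing about where the others came from.

In your case, picking up the wrong strip of tubes could put another member's J fragments around a true K fragment. You could repeat the K result, decide it was a family quirk, and hand over somebody else's ancestry. A stray K tube is likelier, but the assembly won't tell you which happened.

Treat the lone fragment as possibly the only one that belongs to that member, and don't approve the genome just because it repeats. Take out their original DNA extract and make new PCRs of the entire K fragment, with overlaps, and at least one J fragment containing sites where J and K differ. Two J results mean replacing the odd fragment. Two K results mean redoing the whole genome before you write the report.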